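To gather cells growing out of heart fragments, researchers release them with a protease. Without serum, subsequent harvests may dwindle although cells still emerge, probably because the enzyme strips the fibronectin they grip. A collection step can thus remove more than intended and imitate a biological shortage.

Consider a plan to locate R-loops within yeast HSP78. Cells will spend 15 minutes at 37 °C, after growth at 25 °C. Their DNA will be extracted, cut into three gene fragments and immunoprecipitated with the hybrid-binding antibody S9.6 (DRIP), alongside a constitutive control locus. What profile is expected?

Here too, collection acts on the thing being studied, and whatever is least firmly attached is most at risk. Extraction matches the protease, and newly paired RNA matches the fibronectin. The profile may be flat, suggesting a gene without hybrids. Fibronectin can be restored afterwards, but hybrid positions must be recorded beforehand.

Although few data exist, DRIP can fail at an acutely induced gene while succeeding at a constitutive one, probably because induced hybrids are less stable. The map should therefore be made by R-ChIP. Fix cells expressing FLAG-tagged RNase H1 in their warm medium with 1% formaldehyde for 10 minutes, then lyse, sonicate and precipitate with anti-FLAG beads. Accept positions where signal increases on induction and surpasses intergenic and induced empty-vector levels.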